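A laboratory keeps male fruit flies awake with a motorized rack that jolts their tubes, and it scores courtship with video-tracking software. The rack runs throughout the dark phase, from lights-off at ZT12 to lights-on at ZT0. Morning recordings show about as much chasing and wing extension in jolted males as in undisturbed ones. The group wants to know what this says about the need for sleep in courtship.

Each courtship score arises from three things the rack's program sets: hours of disrupted sleep, time of testing and amount of jolting. Automated scoring separates none of them.

The first two determine whether a deficit appears. Mechanical deprivation over ZT12-ZT0 leaves courtship roughly intact, ZT16-ZT4 reduces it, and 16 hours impairs it severely. The overnight null therefore calls for a longer run, such as ZT12-ZT4, with undisturbed males filmed alongside.

Lengthening the run also adds jolting, because total jolting = window length × fraction of time jolting. To hold that product fixed, halve the window and double the fraction. ZT12-ZT4 at 15 seconds per minute and ZT20-ZT4 at 30 seconds per minute both deliver four hours and finish together. If males court much more after the short program, prolonged sleep loss is implicated.

Evidence for these schedules is narrow, so pilot them on this rack. In parallel flies, check that the long program removes more sleep and produces rebound, and use the tracks to confirm that males still walk.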